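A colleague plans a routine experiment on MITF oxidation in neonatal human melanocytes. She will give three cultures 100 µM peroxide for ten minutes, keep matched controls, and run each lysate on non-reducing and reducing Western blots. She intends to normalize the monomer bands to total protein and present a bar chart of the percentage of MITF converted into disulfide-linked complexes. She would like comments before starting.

Most people would begin as she does, by crediting lost monomer to the upper bands and taking its return with DTT as confirmation. Her paired blots can establish that reducible larger species form, but they cannot support the chart when signal goes missing. In this system the monomer band can be nearly absent even though reducing the finished lane reveals most detected MITF at roughly monomer size. Her reduced lysate loses that distinction before it is loaded.

I recommend adding a diagonal gel. She should treat the cells with 100 mM N-ethylmaleimide for 5 minutes, lyse them and separate 30 µg unreduced on a 4–12% gel at 60 V. The essential step comes next: the excised lane spends 15 minutes at 65 °C in 400 µL of 500 mM DTT. It then goes across a second gel, under reducing buffer, for an 80 V run and blotting. Monomer stays on the diagonal, while MITF from complexes runs beneath it.

Those spots lack independent calibration and may underrepresent large complexes. She should replace the percentage chart with the annotated blots and describe the species she finds.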